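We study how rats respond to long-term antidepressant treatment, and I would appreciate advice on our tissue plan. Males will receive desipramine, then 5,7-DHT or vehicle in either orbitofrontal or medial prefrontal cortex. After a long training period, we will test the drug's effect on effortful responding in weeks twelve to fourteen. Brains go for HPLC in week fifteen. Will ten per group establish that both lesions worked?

For the orbitofrontal lesion, probably no number will at week fifteen. Serotonin there can fall to about 20% of sham at three weeks and return fully by about three months. Medial prefrontal serotonin falls to around 10% and comes back only partly. Local infusions largely spare raphe cell bodies, so axonal regrowth is the likely reason.

1. Write out every stage in weeks since surgery, and bring the decisive test forward. Train before operating if possible, and test from about week three. On your present schedule, an unchanged drug response could simply mean that serotonin had returned.

2. Add a verification cohort for each region, with identical infusions and its own shams. Collect it when the decisive test begins. If your conclusion requires depletion throughout treatment, collect another at the end of that period.

3. Base your power calculation on these cohorts. Each group needs about 16 × (SD/difference)² + 1 rats for 80% power at two-sided alpha 0.05. An assumed SD of 35 points and an 80-point deficit gives five after rounding up. Chasing a 10-point remnant would take nearly 200. Substitute your own variance and add animals for attrition.

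4. Measure noradrenaline, dopamine and adjacent cortex to assess selectivity, comparing raw concentrations with shams. Avoid normalizing to adjacent tissue, because orbitofrontal lesions can raise medial prefrontal serotonin.

5. Use any week-fifteen samples to describe recovery, expecting orbitofrontal values near 100% of sham. Normal values justify neither excluding a rat nor calling the surgery a failure. The early cohort validates your procedure, though it cannot certify each tested animal.

These percentages rest on thin evidence from males of one strain, given 2 μg at each of two sites per hemisphere, and factors besides time may contribute. The recovery curve is undefined and a modest lasting deficit remains possible, so pilot the timing under your conditions.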